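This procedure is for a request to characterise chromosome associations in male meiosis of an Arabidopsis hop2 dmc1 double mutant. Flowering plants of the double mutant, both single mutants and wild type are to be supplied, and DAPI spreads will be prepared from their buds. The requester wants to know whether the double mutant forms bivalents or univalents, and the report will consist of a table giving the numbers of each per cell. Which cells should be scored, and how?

Score metaphase I, the stage at which associations between homologues are read.

Requests about restored repair need more. In Arabidopsis mnd1 dmc1 males, apparently intact univalents occur in a large minority of meiosis I cells, even though nearly every cell shows fragments after sisters separate. For those requests we examine anaphase II. This request asks only for bivalent and univalent numbers, so the standard procedure applies.

1. Confirm the genotypes and fix young buds from several plants of each. Sampling several plants keeps one unusual individual from determining the result.
2. Spread and stain all genotypes in the same way. Differences in spreading can change whether neighbouring chromosomes seem attached.
3. Find well-spread metaphase I cells. The chromosomes are condensed at this stage, and homologues joined by chiasmata have not yet separated.
4. Check the reference slides. Wild type should show five bivalents and dmc1 ten univalents, which gives the scorer an example of each. The hop2 slides show the starting phenotype against which the double mutant is compared.
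5. Code the slides, then count bivalents and univalents in each cell. Coding keeps expectations from settling doubtful cases.
6. Check that twice the number of bivalents plus the number of univalents equals ten. A different total flags an overlap, a lost chromosome or a figure that cannot be resolved into these two classes.
7. Record tangled or fragmented cells in a separate column. A link between chromosomes is not necessarily a chiasma, and forcing such cells into the bivalent class would distort the count.
8. Summarise the counts by plant and genotype, giving the number of cells scored, so that the reader can see the variation.

Label the table as chromosome associations at metaphase I and send it to the requester as the completed analysis.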